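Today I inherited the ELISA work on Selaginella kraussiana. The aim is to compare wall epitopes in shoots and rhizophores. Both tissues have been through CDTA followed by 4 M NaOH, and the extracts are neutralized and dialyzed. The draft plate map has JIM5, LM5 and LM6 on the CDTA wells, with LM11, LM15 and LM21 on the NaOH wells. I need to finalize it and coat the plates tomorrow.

This is a spikemoss, yet no pectin antibody touches an alkali well. In these plants, homogalacturonan, galactan and arabinan epitopes come out mainly with NaOH. That is a property of the extraction, so a plate reader will miss them just as an array would, and I could end up comparing two backgrounds.

I am redrawing the map with JIM5, LM5 and LM6 on NaOH wells first, and on CDTA wells as antibody permits. JIM5 belongs there despite its preference for partly esterified chains, since it can still bind material extracted in 4 M NaOH. LM19 goes beside it to catch unesterified homogalacturonan it might overlook.

Evidence across spikemoss species is thin, so I want the split for each tissue: NaOH absorbance / (CDTA absorbance + NaOH absorbance), with blanks subtracted, readings in the linear range and wells matched for starting wall mass. That describes signal, and gives neither polymer mass nor native esterification. If both extracts read low, I will need sugar analysis of the walls, extracts and residue before calling either tissue poor in pectin.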